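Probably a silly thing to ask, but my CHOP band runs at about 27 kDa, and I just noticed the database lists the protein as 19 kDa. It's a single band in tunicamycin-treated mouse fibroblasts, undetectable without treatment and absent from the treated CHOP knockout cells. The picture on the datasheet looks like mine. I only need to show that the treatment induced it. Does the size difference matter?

No, the difference doesn't matter here. CHOP routinely runs at about 27 to 30 kDa on SDS-PAGE, so your band is where it should be. The database value is calculated from the amino acid sequence, whereas migration also depends on how a protein binds SDS. Acidic, partly disordered proteins like CHOP often run more slowly than their mass predicts.

You also already have the best evidence of identity, because the band appears with tunicamycin and is absent from treated knockout cells. There is no need for another antibody or further validation.

For the figure, show untreated, treated and treated knockout samples on the same blot with a loading control, and mark the actual ladder positions. A legend such as "CHOP migrated at approximately 27 kDa and was absent from knockout cells" will cover it. With your usual biological replicates, that is enough to show induction.

If you quantify it, report the signal normalized to loading rather than a fold change, since dividing by an undetectable baseline gives an arbitrary number.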